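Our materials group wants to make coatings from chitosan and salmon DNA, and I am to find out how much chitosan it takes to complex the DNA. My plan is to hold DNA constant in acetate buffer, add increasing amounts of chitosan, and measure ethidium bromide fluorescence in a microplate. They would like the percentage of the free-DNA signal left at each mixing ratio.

I need to know whether chitosan changes the dye's fluorescence by itself. Some copolymers of PEG-grafted poly(N-isopropylacrylamide) and short polylysine can lower it by roughly a quarter with no DNA around. I don't know that chitosan in acetate does anything similar, but if my sample backgrounds fall, a dye-only blank will make complexation look more complete than it is.

First, I'll lay out one plate with dye alone (D), free DNA plus dye (F), the mixtures plus dye (S), and DNA-free chitosan plus dye at every working concentration (P). Buffer, pH, volume, dye concentration and waiting time will be the same throughout.

Second, I'll calculate D − P at each concentration and compare it with both F − D and the residual signal in the corresponding mixture. This is the step that decides things. Even with a faint background, the shift could be a large share of what remains at high chitosan doses.

Third, where a correction is called for, I'll calculate 100 × (S − P) / (F − D). The denominator keeps D because the free-DNA wells contain no chitosan. I can use this whether the cause is quenching, adsorption, an optical effect or an impurity, though I can't promise it is more accurate. If only unbound chitosan lowered the signal, I would overestimate accessible DNA at low ratios.

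Fourth, I'll inspect the plateau. Distinctly negative values would mean I am subtracting too much, but their absence wouldn't prove the blank right.

Fifth, I'll run the mixtures on a gel, since DNA-free wells cannot tell displaced dye from quenched intercalated dye. Loss of freely migrating DNA over the range where fluorescence falls would support complex formation, although it wouldn't test my correction.

If the shift is negligible on both comparisons, I'll subtract D as usual. If it is appreciable on either, the group gets percentages calculated with P.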